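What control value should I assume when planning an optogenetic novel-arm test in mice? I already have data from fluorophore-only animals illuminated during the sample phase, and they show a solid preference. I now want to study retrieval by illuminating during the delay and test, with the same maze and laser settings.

Assume about 50–55%, where 50% is chance. Your existing mean may be far too optimistic, because light during the delay and test can wipe out preference without any opsin, even when sample-phase light leaves it intact. You would then have no deficit to detect. Distraction is the suspected reason, but evidence is sparse, so check your own setup. Run tethered, opsin-free groups under each schedule and without light. Commit only if the new schedule keeps them clearly above chance, and base your sample size on that condition. Otherwise, change tasks.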